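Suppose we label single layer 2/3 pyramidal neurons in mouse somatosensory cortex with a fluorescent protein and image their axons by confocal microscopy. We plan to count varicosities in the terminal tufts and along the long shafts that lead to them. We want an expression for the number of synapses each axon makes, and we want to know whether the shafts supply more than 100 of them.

A varicosity appears wherever labelled cytoplasm bulges, whether or not a synapse is present. A count therefore sums synaptic and nonsynaptic swellings. With T tuft swellings, H shaft swellings, and synaptic fractions p and q, the synapse number is approximately N = pT + qH. Simple counting assumes p = q = 1.

In peroxidase-filled superficial pyramidal cells of adult cat primary visual cortex, p is nearly 1, but q is about one half when tiny swellings are included, because the rest hold mitochondria without vesicles. Whether fluorescent mouse axons behave alike is unsettled, so q = 1 is an assumption to check.

Count T and H separately at 100×, down to the smallest swellings. Provisionally set p = 1 and vary q from 0.4 to 1. Then N lies between T + 0.4H and T + H, and shaft output between 0.4H and H.

The verdict on 100 synapses thus depends on q when H is between 100 and 250. Outside that window, report the range. Inside it, measure p and q in 60 nm serial electron microscope sections, requiring vesicles and a postsynaptic density, and compare the measured qH with 100.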